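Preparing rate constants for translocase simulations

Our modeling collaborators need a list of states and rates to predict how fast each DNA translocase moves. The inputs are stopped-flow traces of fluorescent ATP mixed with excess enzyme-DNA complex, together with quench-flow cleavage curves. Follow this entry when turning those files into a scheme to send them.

1. Measure the labeled diphosphate's Kd for enzyme-DNA before counting phases. Dimming on release can hide a conformational rise, dropping a state from the simulation.
2. Require Kd well below the mixed enzyme concentration, because retention is about [E]/([E] + Kd). Otherwise, switch analogs or fit release explicitly.
3. Order the states using similarly labeled ATPγS, confirming negligible hydrolysis. Cleavage shares the rate of any step limiting it, whereas a phase persisting here supports an earlier rearrangement.
4. Name the analog beside each rate, since labels alter kinetics.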